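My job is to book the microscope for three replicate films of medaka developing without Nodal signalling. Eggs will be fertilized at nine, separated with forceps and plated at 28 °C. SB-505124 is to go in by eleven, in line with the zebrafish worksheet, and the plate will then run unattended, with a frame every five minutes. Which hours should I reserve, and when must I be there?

Every booking hangs on that eleven o'clock addition, which was inherited from work on another species. A timetable like this carries a hidden claim that the new animal can take the drug at the same point in development. If it can't, replication just repeats the loss.

Two hours after fertilization my eggs will be in early cleavage. Zebrafish cope with the inhibitor then, but medaka treated before they become blastulae are reported to break apart. The evidence comes from one strain and there is no explanation, but I could easily spend three long sessions filming disintegration. I would also have planned to be away during the hours when I'm really needed.

So the eggs will spend the morning in drug-free medium, and I'll keep three to five in the afternoon clear. That is 6–8 hours after fertilization, when I should find stages 10–11. I'll select those by morphology, leave out slower embryos, and add inhibitor to 7.5 µM before gastrulation begins, using 0.75 µL of 10 mM stock in each 1 mL well. Siblings get solvent at the same time.

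Each booking should run from five that afternoon until six in the morning two days later, covering hours 8–45 with the drug left in. I'll score the final frames for missing somites, severe nervous system defects and cyclopia.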